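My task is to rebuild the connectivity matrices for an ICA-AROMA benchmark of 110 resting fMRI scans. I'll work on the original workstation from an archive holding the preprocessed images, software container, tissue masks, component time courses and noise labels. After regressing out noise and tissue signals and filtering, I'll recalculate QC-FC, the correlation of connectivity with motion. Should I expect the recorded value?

Software drift is the obvious concern, but the original container and machine dispose of it.

I am also expecting a number from one analysis to survive a second, which can fail when an upstream choice gets made afresh. Evolutionary dates can move well beyond their intervals once the sequences are reassembled and realigned. With ICA-AROMA, the fresh choice is the random start, whose effects persist across a cohort and are amplified by any later DiCER. That's why a new benchmark calls for about ten runs, with their mean and range.

But I won't be running any ICA. The components and their labels come from the archive, leaving only fixed arithmetic on fixed inputs. I expect the recorded value to within rounding, so I'll rebuild once and compare.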